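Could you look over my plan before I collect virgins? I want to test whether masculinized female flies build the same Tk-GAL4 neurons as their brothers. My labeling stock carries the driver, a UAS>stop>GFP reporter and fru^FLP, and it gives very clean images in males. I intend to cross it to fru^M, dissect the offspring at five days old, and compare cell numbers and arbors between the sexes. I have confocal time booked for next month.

Rebuild the labeling stock first, because your daughters would be fru^M/fru^FLP. The allele opposite fru^M affects the outcome. One copy specifies the full cluster over the fru^4-40 deficiency but only part of it over wild type. Since fru^FLP is hypomorphic, you cannot assume that it behaves like either, and a low count would be ambiguous.

Replace it with Otd-nls:FLPo, which restricts labeling to the brain without disrupting fru. Introduce fru^4-40 into that stock, allowing extra generations to recombine any third-chromosome transgenes, even if you must move your booking.

Then cross to fru^M and take fru^M/fru^4-40 daughters as your test group. Process them beside females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. Add fru^F/fru^4-40 males if you also want to test necessity.

Your new label no longer selects for fru expression, so recognize the cells by FruM antibody and projection pattern, including dim ones. Analyze hemibrain counts by ANOVA and Tukey's test without pooling genotypes. Finally, trace the arbors, register them to a standard brain and compare the main projection volumes.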